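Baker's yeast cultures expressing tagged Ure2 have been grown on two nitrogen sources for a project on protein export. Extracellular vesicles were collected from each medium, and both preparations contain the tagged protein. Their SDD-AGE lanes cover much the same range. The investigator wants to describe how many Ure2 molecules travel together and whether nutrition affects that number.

The usual approach reads size from SDD-AGE, but that signal has passed through two losses. Detergent dismantles sensitive assemblies, and agarose blurs the small survivors together. Different populations can thus produce matching lanes.

Preventing the first loss requires covalent links before detergent. Treat intact vesicles, matched for Ure2, with 0.005% glutaraldehyde for 15 minutes at 37°C. Because amines consume the reagent, work in PBS and quench with Tris. Preventing the second loss requires finer separation, hence SDS-PAGE and immunoblotting.

If one subunit migrates at apparent mass m, then n linked subunits migrate near M = n × m. Thus n ≈ M/m, and each band's share of lane signal allows comparison between preparations. Missed links and attached partners make these estimates approximate.

However, linking reports proximity, and packaging may bring unassembled molecules close together. It follows that you need vesicles carrying only soluble Ure2, which may smear when their lysate does not. Smearing alone cannot establish aggregation. Finally, titrate the reagent for this protein, allowing nothing beyond Ure2's native dimer in the soluble lysate.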